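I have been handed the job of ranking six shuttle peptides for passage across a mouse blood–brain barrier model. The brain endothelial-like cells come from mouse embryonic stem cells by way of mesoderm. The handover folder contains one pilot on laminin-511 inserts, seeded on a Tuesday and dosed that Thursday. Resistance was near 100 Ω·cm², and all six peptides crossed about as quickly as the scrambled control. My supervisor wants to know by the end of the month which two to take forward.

Numbers like these arise when cargo slips between cells whose junctions are still forming, so that leakage swamps any selective transport. Thursday was only day 2. That suits many human iPSC models, but these mouse cells need about a week, over which resistance should more than double. I cannot rank anything from this pilot.

I will recoat with 80 µg/mL collagen IV and 20 µg/mL fibronectin, since I can expect only about half the resistance on laminin-511. I will seed 1 × 10⁶ cells/cm², change the medium every day and maintain 10 µM retinoic acid. Each day I will subtract the blank resistance and multiply by area, without giving up over low early values.

I am booking dosing for day 7, with analysis afterwards, and will let the plateau fix the date within days 5–10. I want at least 300 Ω·cm². That cutoff was set for antibodies, so I must check that it keeps my scrambled peptide's passage low. The timing rests on one cell line, which makes my own curve the deciding evidence.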